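A component can seem useless when the assay gives it no work to do.

Expansin, a protein that loosens plant cell walls, helps an enzyme graft cellulose onto other sugars. Its help can disappear at the enzyme's best pH while showing on either side, possibly because the enzyme at its best loosens cellulose unaided.

Likewise, a fungal protein that suppresses plant immunity seems inert when paired with the immune receptor alone. Only when the fungal trigger is added, and cells start dying, is there a response to reduce. In both cases, one convenient condition hides a real ability.

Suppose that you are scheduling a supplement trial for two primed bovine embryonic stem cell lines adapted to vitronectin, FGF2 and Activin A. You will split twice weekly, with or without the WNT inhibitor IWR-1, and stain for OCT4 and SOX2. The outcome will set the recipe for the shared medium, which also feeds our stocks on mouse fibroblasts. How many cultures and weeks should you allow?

The count depends on including conditions where the inhibitor has work to do. Like the suppressor, it needs a signal to oppose, and the fibroblasts probably supply that WNT. Without them, both markers can persist for at least four passages with no IWR-1, so a two-arm trial could approve a medium that ruins the stocks. Here you should add the signal, as with the fungal trigger, rather than scan a range, as with pH. Results vary between laboratories, so check both lines.

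1. Give each line four vitronectin arms: 2.5 µM IWR-1, 3 µM of the WNT activator CHIR99021, both, and neither.
2. Add withdrawal on feeders as a positive control, making ten cultures per replicate.
3. Allow about three weeks for five passages and staining. Expect marker loss only on feeders and with CHIR99021 alone.
4. Keep IWR-1 for feeder stocks, and for any line that loses markers with neither compound.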